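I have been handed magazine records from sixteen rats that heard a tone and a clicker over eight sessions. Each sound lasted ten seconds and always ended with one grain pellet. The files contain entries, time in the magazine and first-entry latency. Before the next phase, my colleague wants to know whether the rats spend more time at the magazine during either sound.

I should average percentage time for each rat and sound, then report a paired t-test and a confidence interval for the difference. Time alone would worry me if one sound signaled food and the other nothing. Rats can express that discrimination by waiting longer, visiting more or arriving sooner, so I would report all three and add each rat's first principal component scores. But both sounds here earn the same pellet every time. There is no reward discrimination for another measure to reveal, and the ordinary comparison answers the question.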